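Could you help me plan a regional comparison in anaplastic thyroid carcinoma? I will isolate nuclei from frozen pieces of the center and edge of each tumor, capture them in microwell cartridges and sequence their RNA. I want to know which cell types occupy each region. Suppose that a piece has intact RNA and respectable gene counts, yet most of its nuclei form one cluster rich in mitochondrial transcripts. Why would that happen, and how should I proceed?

Some frozen anaplastic thyroid tumors give exactly that picture. The cluster holds microenvironment nuclei together with epithelial-derived nuclei, which are probably malignant and can be rare elsewhere. The signal also occurs in tissue sections, where no nuclei have been isolated. It may come from cell death in the tumor, although living tissue rich in mitochondria could also explain it.

Capturing nuclei in microwells gives you no reason to trust the customary 5% mitochondrial cutoff, which could erase much of a region's cancer. Treat center and edge alike:

1. Choose pieces with an RNA integrity number of at least 7, correct ambient RNA and remove doublets.
2. Keep your count and gene thresholds, but allow up to 50% mitochondrial UMIs. That preserves the cluster, though it has not been tested against tighter limits.
3. Regress out mitochondrial content with SCTransform and cluster. If the group persists, subcluster it.
4. Assign lineages from several markers each, and call these nuclei high-mitochondrial rather than dying.

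Drop only profiles that combine few genes, few intronic reads and no clear lineage, and compare the regions using everything else.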